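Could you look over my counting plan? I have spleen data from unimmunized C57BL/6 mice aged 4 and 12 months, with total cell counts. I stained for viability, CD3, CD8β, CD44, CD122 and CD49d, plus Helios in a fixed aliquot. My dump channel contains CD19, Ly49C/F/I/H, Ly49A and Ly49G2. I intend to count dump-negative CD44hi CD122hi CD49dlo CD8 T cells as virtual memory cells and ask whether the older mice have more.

Your plan is sound, and you can count the gate as drawn.

Age comparisons go wrong when Ly49+ regulatory CD8 cells remain inside the virtual memory gate. They share its markers, peak near the age of your older group and apparently do without T-bet, so they distort age and genotype comparisons unevenly. Your dump channel already contains Ly49C/F/I/H, Ly49A and Ly49G2, however. Those cells are gone before you draw the final gate.

Proceed as follows.

1. Gate live singlet lymphocytes and take the dump-negative CD3+ CD8β+ cells. As a routine staining check, naive CD8 cells should be negative in the dump channel, while many NK cells, found among the CD3− CD122+ events, should be positive.
2. Select CD44hi cells and then CD122hi CD49dlo cells, using consistent boundaries at both ages.
3. Express that population as a percentage of CD8 T cells for each mouse, and state whether the denominator includes dump-positive CD8 cells.
4. Calculate cells per spleen. Divide the final gate's events by all live singlet events, and multiply by that spleen's viable cell count. This guards against a percentage changing only because another population grew or shrank.
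5. Compare the ages with the mouse as the experimental unit. Show the individual values and give the difference with its confidence interval.

Do not apply a further discount for regulatory cells, since that would subtract them twice. You need no new staining or additional sort.

Reports on these populations vary among laboratories, so take a look at your existing Helios aliquot to check that the counted cells are mostly Helios-negative. List the dump antibodies in your methods so that readers know what was counted. If the older mice have more cells in this gate, you can report an increase in virtual memory cells.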